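A histologist who sees a hole where an implant should be naturally assumes that the body absorbed it. But slices of one stiff, porous implant material, a crosslinked silica aerogel, come off ordinary slides during staining, possibly because they barely touch the coating. The hole is made at the bench.

A biochemist watching a sensor lose mass likewise assumes that antigen is leaving its antibody. Yet antibody fragments held by a single tag can apparently leave the chip themselves when antigen arrives, for unknown reasons, making binding look too brief. The mechanisms may differ, but both readings trust a layer to stay put under fresh liquid.

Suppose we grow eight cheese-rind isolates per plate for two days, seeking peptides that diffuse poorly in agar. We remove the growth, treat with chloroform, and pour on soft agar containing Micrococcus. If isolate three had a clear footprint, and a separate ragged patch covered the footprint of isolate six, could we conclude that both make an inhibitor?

We too would be reading a surface after flooding it, and anything loosely held may have shifted. Our slice, or antibody fragment, is peptide left on top of the agar, and our liquid is the overlay. There is one difference: nothing drains away, so displaced peptide could kill wherever it settles. Six might get credit for three's work.

Some poorly diffusing Bacteroides peptides give streaks and distant patches, probably carried by the pour. For rind bacteria that is only a suspicion, but it means that real clearing need not identify its source. Record six as unresolved. Retest both, one per plate, beside a producer-free control, and test all eight if the source remains unclear. Pour replicates from different sides, since swept material should follow the flow. Accept a producer when inhibition recurs, even in a different shape.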